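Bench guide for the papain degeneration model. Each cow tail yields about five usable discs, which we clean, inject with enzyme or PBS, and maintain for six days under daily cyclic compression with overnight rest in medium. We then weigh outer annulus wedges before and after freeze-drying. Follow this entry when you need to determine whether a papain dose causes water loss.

1. Pick one disc per tail at random and measure it on dissection day, because native hydration cannot be measured after culture.

2. Subtract its water percentage from that tail's PBS value. Control outer annulus can swell, although labs' findings conflict, so check ours.

3. Subtract the same baseline from the papain value, because tissue that has barely changed looks dry beside swollen controls.

4. Record water loss only when the confidence interval for papain minus baseline, across tails, lies below zero. A gap from PBS alone could be entirely control swelling.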